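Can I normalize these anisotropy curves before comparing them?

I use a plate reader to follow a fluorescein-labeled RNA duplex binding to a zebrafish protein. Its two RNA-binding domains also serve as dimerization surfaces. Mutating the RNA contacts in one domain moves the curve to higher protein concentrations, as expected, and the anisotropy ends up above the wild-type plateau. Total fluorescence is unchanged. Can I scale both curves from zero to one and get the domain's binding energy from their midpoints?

Your weaker binder reaches the higher anisotropy, and normalizing would hide that clue. The dye may simply be less mobile, but the whole complex may be larger and tumbling more slowly. Disabling one domain of a self-associating protein can weaken RNA binding while apparently promoting multimerization. A smooth curve does not establish 1:1 binding.

First, titrate both proteins on one plate from subnanomolar to micromolar concentrations against trace RNA, keeping the raw anisotropies. Run matching samples on a native gel, with low and high wild-type concentrations as markers. Look for a slower mutant band, even if there is only one.

Second, and most important, measure size independently. Use gel filtration at three or more protein concentrations covering each transition, and find the protein by immunoblotting fractions. Constant elution suggests a defined complex, whereas apparent mass that grows with concentration suggests multimers.

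Third, inject each component separately. Free duplex can look heavier than it is against globular standards, and protein alone tells you whether assembly requires RNA. Column estimates are rough, so turn to light scattering if the subunit count is unclear.

Fourth, add increasing unlabeled RNA to preformed complexes and examine them on the gel. A faster complex suggests that surplus protein is moving to the competitor. Going straight to free probe is compatible with either a 1:1 complex or a stable oligomer.

Finally, if stoichiometries match, fit the Kd values and use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. If they differ, publish apparent Kd values and sizes without assigning a domain energy. Avidity could pull your midpoint down, while protein sequestration could push it up. Isolated domains or deletions confirmed to be monomeric provide a cross-check.

Your protein may turn out to be fine. The effect is known from tagged proteins in vitro, its mechanism is unsettled, and close relatives can differ, so test your own preparation in your assay buffer.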